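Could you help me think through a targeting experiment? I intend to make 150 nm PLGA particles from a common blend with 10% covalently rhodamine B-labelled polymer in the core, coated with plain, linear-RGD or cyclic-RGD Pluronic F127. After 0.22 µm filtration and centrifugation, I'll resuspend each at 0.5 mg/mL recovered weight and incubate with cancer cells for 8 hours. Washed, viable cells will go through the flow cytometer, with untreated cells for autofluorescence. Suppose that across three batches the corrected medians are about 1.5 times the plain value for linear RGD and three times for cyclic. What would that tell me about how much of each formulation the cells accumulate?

I start with what the cytometer sees, which is rhodamine emission from each cell: the amount of particle associated with it multiplied by the brightness of that material. If the cells accumulated all three formulations equally, the cyclic particles would need to be three times brighter per milligram to give this result.

Could the preparation do that? All three come from one labelled blend, with the dye covalently held in the core, mostly out of reach of a surface peptide. Any self-quenching should be shared, and rhodamine B is fairly insensitive to endosomal pH. Filtration and centrifugation may lose different amounts of each formulation, but dosing by recovered weight corrects for that. Differences in retained coating or size selection might shift brightness by roughly ten or twenty percent. For a threefold artefact, about two-thirds of the plain preparation's weight would have to be extra nonfluorescent material, which seems implausible for pelleted particles weighed dry. Reading the three suspensions in a fluorimeter would confirm this cheaply, but I expect similar values.

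I also wonder what else could light up a cell. Autofluorescence is subtracted, dead cells are excluded, and covalent labelling leaves little free dye to transfer over eight hours, with no reason for it to favour cyclic RGD. Particles stuck to the outside do count, however. After eight hours and washing I would expect much of the signal to be internal, although ordinary flow cytometry cannot give the proportion.

I would therefore take the result at face value: the typical cell accumulates about 1.5 times as much linear-RGD formulation and three times as much cyclic-RGD formulation as plain, making cyclic about twice linear at this dose and time. I would report that as relative cell-associated particle material, including both bound and internalised particles. Imaging or integrin competition would be needed only to go further and claim a location or mechanism.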